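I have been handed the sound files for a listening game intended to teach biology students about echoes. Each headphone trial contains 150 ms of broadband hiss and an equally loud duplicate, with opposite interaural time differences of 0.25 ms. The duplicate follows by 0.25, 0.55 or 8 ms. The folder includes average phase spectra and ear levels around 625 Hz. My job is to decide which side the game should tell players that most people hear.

I must first see whether the same ear is stronger throughout the spectrum. With delay D, interaural difference T and frequency f, I will plot 2|cos(πf(D+T))| for the ear on the original's side against 2|cos(πf(D−T))| for the other.

At 0.25 ms, the second expression is always 2, so I expect the duplicate's side to win.

At 0.55 ms, the first has a notch at 625 Hz. The supplied levels would send me confidently toward the duplicate, but the advantage swaps ears across frequency and should contribute little overall. I will enter the original's side.

The phase spectra cannot show me why it wins. In individual auditory bands, timing tends to favor the original as the envelope swells and the duplicate as it fades. Averaging cancels these, whereas a listener who emphasizes swells keeps receiving evidence for the original. I should present that mechanism as plausible but unproven.

At 8 ms, I still expect a leading bias, but I need a button for hearing two sounds. I will try all three settings on volunteers before release.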